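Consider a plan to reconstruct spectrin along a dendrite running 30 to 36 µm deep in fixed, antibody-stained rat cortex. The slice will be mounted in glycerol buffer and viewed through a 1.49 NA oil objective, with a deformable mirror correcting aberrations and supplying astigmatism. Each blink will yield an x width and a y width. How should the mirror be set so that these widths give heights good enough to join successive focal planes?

Let D be x width minus y width. Locally, D = D₀ + sz, so axial error is roughly σ(D)/|s|, where σ(D) is the uncertainty in D.

Deep in this slice, fixed astigmatism gives a flattened slope s, despite correction and nearly matched indices. Error therefore grows and planes fail to stitch. Recalibration merely measures the smaller s, so the optics must restore it.

Simulate the point spread function at each depth, and find the amplitude that keeps D(z) equal to the near-coverslip curve. Apply that larger amplitude at each plane, on top of the adaptive correction.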